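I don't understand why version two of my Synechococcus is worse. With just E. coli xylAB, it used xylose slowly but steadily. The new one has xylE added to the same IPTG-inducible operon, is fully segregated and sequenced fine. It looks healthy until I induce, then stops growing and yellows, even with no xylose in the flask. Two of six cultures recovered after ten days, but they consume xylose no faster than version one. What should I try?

Try expressing much less XylE. Toxicity without xylose points to the transporter overloading membrane insertion or disrupting the thylakoids. Your two recovered cultures probably inactivated xylE, so sequence their operons, looking for stops or frameshifts, and restart from uninduced stock.

Whether an added transporter helps or harms varies with host and expression level, so check in your strain. First titrate IPTG from 0 to 1 mM, including 10, 25 and 100 µM, with and without xylose. Use moderate light and follow growth, colour and consumption, with version one alongside. Leaky expression alone may suffice.

If no dose beats version one and you still need faster consumption, keep its xylAB operon and put xylE at another neutral site with a few weak promoters or ribosome binding sites, so that the enzymes stay high. Should even low XylE be harmful, try Glf from Zymomonas mobilis, which also carries xylose, again starting with weak expression.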